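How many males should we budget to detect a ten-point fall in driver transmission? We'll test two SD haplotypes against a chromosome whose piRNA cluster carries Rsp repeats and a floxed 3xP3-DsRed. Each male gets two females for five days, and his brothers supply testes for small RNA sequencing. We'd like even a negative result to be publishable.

A power calculation assumes that the treatment is active, and yours shares its locus with a strong foreign promoter. That arrangement may divert transcripts into products that are detectable yet ineffective. Every male would carry the same 3xP3 cassette, so greater numbers could simply make a false negative more precise.

The marker can mask weakened drive even with Rsp overexpression confirmed. It needn't always, and the mechanism is untested, but budget first for Cre excision, crossing Cre out, and PCR confirmation of the remaining insert. Then use at least ten males each for parental, marked and marker-free chromosomes, per haplotype, letting their variance guide any increase. Sequence each genotype, and interpret a null only from the excised allele. Reserve vials for raising Rsp RNAs at their native locus too. Kipferl mutants qualify as support only after replicated sequencing confirms a small RNA increase in testes of the genotype you score.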